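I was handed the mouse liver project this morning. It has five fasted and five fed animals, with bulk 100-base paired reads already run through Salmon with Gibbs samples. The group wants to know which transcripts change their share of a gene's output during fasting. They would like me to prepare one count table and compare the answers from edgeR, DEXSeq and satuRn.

I actually need two tables. Reads that fit several isoforms make estimated counts extra noisy, and `catch$counts / catch$annotation$Overdispersion`, after `catchSalmon`, corrects for that. That table suits edgeR, limma and DEXSeq, though I would trust DEXSeq only at gene level. However, satuRn must get the raw estimates, or more false hits will reach the top of its list. Perhaps unequal divisors distort the shares it models, but that explanation is untested. Adding DRIMSeq would be pointless, as division barely curbs its false positives.

Should I require agreement? No, because with five mice per group satuRn's empirical P-values will yield very little, and the overlap would discard real changes.

My main analysis will therefore be the rewritten `diffSplice` in edgeR 4.6, which has much more power while keeping false discoveries in check. I will divide, run `filterByExpr` and `normLibSizes`, fit `glmQLFit`, test the fasting coefficient with gene identifiers, and rank transcripts by `topSplice` t-tests.

Labs disagree on how well this carries over, so I will verify that division raises the prior degrees of freedom.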